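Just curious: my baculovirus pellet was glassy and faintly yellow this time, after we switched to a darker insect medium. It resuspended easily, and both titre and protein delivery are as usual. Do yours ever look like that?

I don't have pellets of my own, but glassy and faintly yellow is well within normal for baculovirus. The pellets are often translucent to off-white, and a little trapped medium will tint them. Insect media get much of their colour from yeast extract or other hydrolysates, so your darker formulation is the likely explanation.

Easy resuspension, normal titre and normal protein delivery are the checks that matter, so I'd use the prep as usual. An extra wash just to remove the colour would only cost you particles. Note the medium and lot with a quick photo, and you'll have a reference for what normal now looks like.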